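Unchanged chromosome binding after a cofactor is destroyed looks like proof that the cofactor is dispensable. But I read that degrading CBP and p300 can increase the output of an inducible introduced gene. With more of its protein around, weaker binding per molecule possibly goes unnoticed.

Yeast offers a companion case. Mating pheromone increases reporter protein per cell regardless of the promoter, for unknown reasons, so an unregulated gene can appear induced. Each treatment alters the equipment used to judge its effect.

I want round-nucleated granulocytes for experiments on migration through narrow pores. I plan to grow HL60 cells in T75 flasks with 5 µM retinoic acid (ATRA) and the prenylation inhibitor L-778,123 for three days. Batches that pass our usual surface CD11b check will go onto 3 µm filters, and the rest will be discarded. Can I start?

My quality check relies on the machinery of cells that I am broadly perturbing, so its score can shift independently of their identity. CD11b is my reporter, and the inhibitor stands where the degrader and pheromone stood. This time the signal falls, probably through impaired transport to the surface. Continuous L-778,123 suppresses both staining and lobulation in cells that are still differentiating, so I would discard batches as blocked when they were not.

Rescaling the signal, as one can in yeast, would not suffice, because these cells also have an impaired respiratory burst. I will first establish differentiation from Day 3 ITGAM, ITGB2 and JAML mRNAs, against untreated, compound-only and ATRA-plus-vehicle controls. In parallel flasks I will wash out both agents at 24 hours, then confirm that CD11b and burst develop. Those cells keep their unlobulated nuclei, so they are the ones to put on the filters.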